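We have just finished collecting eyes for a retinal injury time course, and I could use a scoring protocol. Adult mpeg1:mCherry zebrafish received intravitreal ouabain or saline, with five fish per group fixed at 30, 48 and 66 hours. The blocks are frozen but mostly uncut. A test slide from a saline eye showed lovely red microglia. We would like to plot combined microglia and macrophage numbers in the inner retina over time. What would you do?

Images like yours are produced as ouabain destroys inner retinal neurons, resident microglia become activated, and other immune cells move in. A cell appears red only if it holds enough mCherry, and newcomers may be slow to make it or activated cells may reduce it. Essentially all leukocytes will be red in controls, but many apparent macrophages will not be in your lesioned eyes. Base the curve on L-plastin instead.

1. Section at 5 µm, keeping adjacent slides for identity stains.
2. Use 20% goat serum for a 30-minute block, then titrated rabbit anti-zebrafish L-plastin overnight. Follow with one hour of green or far-red secondary, and DAPI. Watch for red autofluorescence from photoreceptors.
3. On three or four non-adjacent sections from each fish, trace the region from the base of the outer nuclear layer to the base of the ganglion cell layer, or to the limit of dense DAPI where that layer is destroyed.
4. Score each intact nucleus surrounded by L-plastin-positive cytoplasm, omitting engulfed pyknotic nuclei. Never make mCherry a condition for inclusion, since double-positive counts miss the same cells.
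5. Plot each fish's mean of 100 × count / length in µm, measured along the base of the outer nuclear layer. Swelling and thinning make area unreliable.
6. At all three times, stain adjacent slides for Mpx and with H&E, since L-plastin labels other leukocytes too. Expect very few neutrophils, which have banded or segmented nuclei, and mainly irregular, vacuolated cells containing debris. If so, your curve approximates microglia plus macrophages. If not, subtract neutrophil density or present total leukocytes.
7. Report the reporter-negative fraction separately for each time as 1 − (double-positive cells / L-plastin-positive cells).

The evidence for this gap is thin and its size is unquantified, so that last measurement matters. Do not assume an anti-mCherry antibody would close it, or that unlabelled cells must be recruits. Macrophage identity will remain an inference from morphology and scarce Mpx staining.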